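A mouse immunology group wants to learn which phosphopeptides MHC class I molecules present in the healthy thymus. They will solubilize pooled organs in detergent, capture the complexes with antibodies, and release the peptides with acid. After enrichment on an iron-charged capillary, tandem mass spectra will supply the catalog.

A spectrum arises only when a peptide survives preparation and ionizes. C18 retains by hydrophobicity, so polar peptides can escape while detergents and polymers remain to compete for charge.

Therefore, retain by polarity. Apply peptides to a hydrophilic interaction tip in 90% acetonitrile/20 mM ammonium formate (pH 3), wash likewise, and elute with 50% acetonitrile/0.2% acetic acid.

Enrichment requires flow, so destroy clogging DNA during lysis (100 U/mL Benzonase, 2 mM MgCl₂). Iron also attracts carboxylates, so methyl-esterify the cleaned peptides twice, stopping each round at 15 minutes before side products accumulate.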